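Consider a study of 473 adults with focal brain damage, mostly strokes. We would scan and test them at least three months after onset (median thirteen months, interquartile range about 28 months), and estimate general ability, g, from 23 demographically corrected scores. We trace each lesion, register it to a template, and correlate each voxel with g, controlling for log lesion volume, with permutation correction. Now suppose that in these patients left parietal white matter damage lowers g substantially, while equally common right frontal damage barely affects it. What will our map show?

A voxel's correlation depends on how often it is damaged and how much worse those patients perform than others with similarly sized lesions. With 473 patients, a region damaged in roughly 40 of them and associated with a deficit of 0.8 standard deviations would give a statistic near 5, around or above a typical corrected threshold. Since the two regions are damaged equally often, unequal coverage would not explain a difference between them.

Adjusting for volume could remove some real signal if parietal damage occurred mainly in large lesions. To erase the effect, however, damage there would have to be almost entirely predictable from volume. That is unlikely in a large sample containing lesions of many sizes in both hemispheres. The adjustment should instead help prevent right frontal voxels from appearing important merely because they fall within large strokes.

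Strokes also damage neighbouring voxels together along vascular territories, so harmless tissue can inherit an association from critical tissue nearby. This could broaden the cluster or shift its peak by roughly a centimetre, and permutation correction does not prevent it. It would not plausibly move a left parietal effect into the right frontal lobe, which has a separate arterial supply.

Finally, the variable time since onset allows different amounts of recovery. Everyone is past the acute period and the fastest recovery, however, and the stated deficit is present in these patients. Timing should therefore add some noise without changing the pattern.

The map should show a significant association between damage and lower g centred on or near left parietal white matter, probably extending into adjacent cortex and tracts that are injured with it. Right frontal damage should show little or no association with lower g. The regional contrast can be trusted, although the exact cluster boundaries will be less certain.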